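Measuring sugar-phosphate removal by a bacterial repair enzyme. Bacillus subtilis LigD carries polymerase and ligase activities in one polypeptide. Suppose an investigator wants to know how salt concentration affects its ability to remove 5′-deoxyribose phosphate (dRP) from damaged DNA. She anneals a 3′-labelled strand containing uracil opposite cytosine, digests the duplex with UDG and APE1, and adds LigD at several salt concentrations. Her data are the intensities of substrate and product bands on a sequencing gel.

These product bands arise through successive reactions. LigD first fills the one-nucleotide gap left by digestion, and only then detectably releases dRP. Omitting metal and nucleotide, as one can for Pol β, therefore hides its activity. Supply 0.6 mM MnCl₂ and 10 µM templated nucleotide, here dGTP or GTP, without excess EDTA. To separate salt effects on release from those on synthesis, use a fully paired nick whose downstream strand bears an additional, unpaired, 5′-phosphorylated deoxyuridine. Treatment with UDG leaves a dangling dRP that LigD removes without either additive.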